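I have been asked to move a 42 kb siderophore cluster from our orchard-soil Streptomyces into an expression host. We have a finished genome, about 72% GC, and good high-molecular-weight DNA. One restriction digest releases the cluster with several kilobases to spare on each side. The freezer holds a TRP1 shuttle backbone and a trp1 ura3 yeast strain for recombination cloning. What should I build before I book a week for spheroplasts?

I will put arms of about 1 kb on either side of a whole pADH1-URA3 cassette and cut between promoter and gene:

backbone – left arm – pADH1 – PmeI – URA3 – right arm – backbone

End joining restores URA3 expression, so empty vector dies on 5-FOA. Recombination at both arms swaps the cassette for the cluster, even though the arms sit back from the tips. The usual 50 bp hooks may give me nothing, and their slot behind the promoter holds only about 130 bp.

My arms must lie within the restriction fragment, keep their genomic order and orientation, and take in the outermost genes' complete upstream regions. PmeI must cut only in the short linker.

I will transform spheroplasts with 0.1–0.2 µg linear vector and 2–4 µg digested DNA, then plate without tryptophan on 1 mg/ml 5-FOA. The layout has been tried on few clusters, so I cannot promise a yield. I will check both ends and the middle by PCR, then digest the recovered plasmids.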